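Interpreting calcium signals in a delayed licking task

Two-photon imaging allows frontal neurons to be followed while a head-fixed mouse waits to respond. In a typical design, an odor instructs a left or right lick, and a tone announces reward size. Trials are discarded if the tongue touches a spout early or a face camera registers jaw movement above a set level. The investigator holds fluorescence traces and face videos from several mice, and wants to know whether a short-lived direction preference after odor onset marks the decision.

A hasty report of "decision neurons" could mistake a slight sideways movement of the jaw for a decision. Rejection rules remove large movements while admitting small ones that differ by instruction. Their commands and feedback can drive selective activity, which a slow calcium indicator stretches into the delay.

The essential safeguard is to find out whether each mouse's face gives away the instruction.

1. Measure luminance and position continuously for the jaw and each side of the face. Set the reference before odor delivery so that the earliest movements are preserved.
2. Train a linear discriminant classifier on one mouse's accepted trials to predict instructed direction from motion. Cross-validate it throughout odor and delay periods, and judge accuracy against shuffled labels. Repeat for every mouse.
3. Try predicting reward size as well, since other signals may be affected.
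4. Examine each facial trace alongside neural selectivity, looking for one-sided movement and matching timing.
5. Look for the transient in mice whose motion decodes at chance. These animals must carry any decision claim. In the others, describe it as possibly movement-related.

When mice disagree, demixed principal component analysis can organize activity by task factor and help isolate common structure. Fit each area per mouse and pooled, with cross-validated regularization and sufficient components for most variance, say 30. Lay each component's condition time courses end to end. A pooled component survives if its correlation with some component in every mouse reaches 0.6 in magnitude. Calculate FDX from each mouse's centered activity X and its neurons' surviving decoder and encoder weights, D and F. Measure selectivity again, repeat at nearby cutoffs, and report the rejected components with their variance and contributing mice.

A jaw habit shared by all mice survives this filter, whereas a real individual strategy may vanish, so agreement is partly guaranteed. Support for the movement explanation is sparse and correlational. Clenching without displacement needs electromyography, and without saved video, small movements remain possible.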